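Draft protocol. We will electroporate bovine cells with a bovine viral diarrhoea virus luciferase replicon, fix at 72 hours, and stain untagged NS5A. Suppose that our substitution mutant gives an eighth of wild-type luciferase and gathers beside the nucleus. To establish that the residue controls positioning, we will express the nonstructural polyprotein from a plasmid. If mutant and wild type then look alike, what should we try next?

Comments. Aggregation caused by a fluorescent tag is no concern, since the protein carries none. However, the mutation changes how much the system does as well as where its parts sit. Low activity can alter appearance by itself, while abolishing the activity may remove the conditions under which a real defect shows.

Here, weak replication could make an irrelevant residue seem to control position, and the plasmid could make you discard a relevant one. Plasmids and replicons can disagree for hepatitis C NS5A, although laboratories' results are mixed, so for your virus this is a suspicion to test. Record only "no detectable difference in this expression system", and return to the replicon.

1. Choose two mutants in a functionally separate region that also replicate about eightfold below wild type.
2. Confirm the match at 72 hours, dividing luciferase by its four-hour value, and check that viral protein falls similarly.
3. Image them alongside your mutant, wild type and a polymerase-dead control.
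4. Measure each punctum's distance to the nuclear outline in randomly chosen positive cells.
5. If the controls also cluster, report specificity as unproven. If only your mutant does, conclude that low replication alone doesn't explain it.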